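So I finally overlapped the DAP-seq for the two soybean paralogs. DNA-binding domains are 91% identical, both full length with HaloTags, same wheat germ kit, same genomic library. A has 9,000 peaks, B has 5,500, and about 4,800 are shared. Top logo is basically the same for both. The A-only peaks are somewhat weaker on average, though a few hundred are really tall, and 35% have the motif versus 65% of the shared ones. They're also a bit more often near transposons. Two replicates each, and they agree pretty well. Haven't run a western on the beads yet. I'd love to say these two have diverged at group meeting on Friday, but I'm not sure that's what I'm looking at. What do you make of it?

My best bet is that they have the same specificity and A's experiment was more sensitive. About 87% of B's peaks are within A's set, the logos match, and the extra peaks are weaker and poorer in motifs. More active protein or deeper sequencing would do that, with some repeat mapping artifacts mixed in. Replicates can share all of those biases.

Before Friday, downsample to equal numbers of uniquely mapped, deduplicated reads and call peaks against the same HaloTag-only or input control. Then plot A against B counts across the union of peaks. A single trend, with A-only peaks at the weak end, indicates sensitivity. A reproducible group well off that trend suggests a real difference, which you can test with DESeq2. Run the anti-Halo western too, using the translation input and unbound fraction, because covalently captured protein won't boil off the beads efficiently.

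The few hundred tall peaks are your best candidates. Inspect them in a browser, drop any that are also tall in the control, and look for different motifs, flanks or spacing in the rest. If a pattern survives, test it by gel shift or repeat DAP-seq with matched protein amounts.

If they stay unexplained and A homodimerizes, consider a tight dimer site with one half unlike the shared logo. Some plant MYBs bind these, though your family may not. Consensus pair counts and ordinary motif discovery can both miss them, so try aligning single matches, including weak ones, and looking for enriched words at fixed offsets. HT-SELEX is the surer test.

On Friday, I'd say that the paralogs share a core motif and most of B's sites, and that you're testing a candidate set of A-preferred sites.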